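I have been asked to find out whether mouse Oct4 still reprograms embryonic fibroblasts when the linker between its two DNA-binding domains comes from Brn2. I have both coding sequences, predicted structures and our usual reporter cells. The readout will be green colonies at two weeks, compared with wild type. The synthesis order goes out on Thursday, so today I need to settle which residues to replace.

First I will mark, in each parent, the whole arginine and lysine run that begins the homeodomain. If the lengths differ, I will align both ends and put a gap inside the shorter run. Brn2 sequence stops just before its run, and Oct4 resumes at the start of its own, even if the protein changes length. Counting back equal numbers of residues could bring over a cluster arginine as "linker". That alone might make a partly active chimera look dead, and I would wrongly call the linker essential.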